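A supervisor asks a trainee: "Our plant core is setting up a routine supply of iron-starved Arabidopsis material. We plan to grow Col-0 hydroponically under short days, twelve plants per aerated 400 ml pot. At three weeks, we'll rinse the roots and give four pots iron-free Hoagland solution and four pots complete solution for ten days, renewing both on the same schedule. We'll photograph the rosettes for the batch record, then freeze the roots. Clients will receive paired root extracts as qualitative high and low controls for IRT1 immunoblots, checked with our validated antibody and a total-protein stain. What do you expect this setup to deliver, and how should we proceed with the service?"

I need this setup to deliver a clear difference in root IRT1 between two extracts. IRT1 is strongly induced by iron deficiency in Col-0 roots and is low when iron is plentiful, so the genotype, tissue and treatment all fit. Short days should keep the plants vegetative through harvest.

My first question is whether the starved plants will really run short. Rinsing leaves some iron in the root cell walls, and nutrient salts carry traces. But twelve growing plants sharing 400 ml will draw those down, and induction normally begins within a few days. Ten days should give yellow young leaves and stressed but living roots.

Could the same crowding starve the controls? If I allow a generous half gram of dry tissue per pot at 100 to 200 µg of iron per gram, the plants need about 1 to 2 µmol in total. Hoagland solution with the usual tens of micromolar chelated iron supplies roughly 10 µmol or more per fill, and it is being renewed. That leaves a comfortable margin, while aeration takes care of root oxygen.

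I also wonder whether the protein could disappear despite high transcription, since excess zinc or manganese promotes IRT1 degradation. Ordinary Hoagland concentrations are compatible with strong accumulation, so that should not erase the contrast. Prolonged starvation will change other proteins too, but the total-protein stain avoids reliance on a housekeeping band. Variation in induction between batches would matter for a quantitative standard, whereas clients are only promised high and low controls, and the validated antibody checks exactly that in the material they receive. The photographs need only document the batch.

I expect chlorotic, somewhat smaller starved plants with a strong IRT1 band, and green controls with a faint or undetectable one. I see little risk of supplying a misleading pair, and would start the service as planned.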